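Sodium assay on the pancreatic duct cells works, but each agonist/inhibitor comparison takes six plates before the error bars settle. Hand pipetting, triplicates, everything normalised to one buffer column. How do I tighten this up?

My best bet is the single buffer column, since its error enters every result, especially if it's on an edge. Normalise each well to its own pre-addition baseline, then subtract the mean response of eight to twelve scattered vehicle wells.

Next, reduce addition variability by reverse pipetting with a multichannel from a prepared compound plate, gently adding 50 µL to 150 µL at consistent timing. Use six replicates, with agonist and agonist plus inhibitor side by side. For more even monolayers, rest freshly seeded plates at room temperature for 30 minutes.

Your existing plates will show what to prioritise. Scattered triplicates suggest pipetting or cell loss, edge patterns call for filling outer wells with buffer only, and whole-plate shifts call for calculating inhibition within each plate. Keep three independent days regardless.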